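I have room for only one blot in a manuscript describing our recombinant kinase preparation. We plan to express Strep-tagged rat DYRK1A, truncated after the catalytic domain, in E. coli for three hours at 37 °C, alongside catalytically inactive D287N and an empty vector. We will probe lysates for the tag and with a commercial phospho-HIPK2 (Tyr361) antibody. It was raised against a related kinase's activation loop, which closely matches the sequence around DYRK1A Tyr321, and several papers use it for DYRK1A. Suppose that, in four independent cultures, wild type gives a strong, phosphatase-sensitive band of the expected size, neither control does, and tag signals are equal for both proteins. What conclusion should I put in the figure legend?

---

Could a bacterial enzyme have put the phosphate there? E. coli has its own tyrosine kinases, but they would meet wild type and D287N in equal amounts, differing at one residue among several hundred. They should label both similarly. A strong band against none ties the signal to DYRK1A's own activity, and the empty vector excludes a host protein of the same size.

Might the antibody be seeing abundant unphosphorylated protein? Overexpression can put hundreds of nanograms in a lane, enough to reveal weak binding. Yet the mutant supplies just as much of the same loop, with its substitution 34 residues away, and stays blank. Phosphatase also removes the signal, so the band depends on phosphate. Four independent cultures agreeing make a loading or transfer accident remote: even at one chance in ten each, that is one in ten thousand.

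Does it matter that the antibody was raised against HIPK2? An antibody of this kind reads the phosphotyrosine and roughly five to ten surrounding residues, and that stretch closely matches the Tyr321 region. That gives me reason to expect binding there, but says little about what else the antibody accepts. Suppose that Tyr321 supplied all of the signal, or half, or none, with other autophosphorylated tyrosines supplying the rest. Could I tell those cases apart? In each, wild type would give a band of the same size, phosphatase would erase it, and D287N would be blank because it cannot modify any site. Four repeats would simply reproduce the ambiguity. However likely Tyr321 phosphorylation is on other grounds, demonstrating it here would take validation with Y321F or mapping by mass spectrometry.

I am confident about activity-dependent tyrosine phosphorylation, so I would limit the legend to that: "Wild-type DYRK1A undergoes tyrosine autophosphorylation in E. coli, as shown by phosphatase-sensitive reactivity with a phospho-HIPK2 (Tyr361) antibody. Equally expressed D287N and empty vector gave no signal. This assay does not assign the signal to a particular tyrosine. Results are representative of four independent cultures."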